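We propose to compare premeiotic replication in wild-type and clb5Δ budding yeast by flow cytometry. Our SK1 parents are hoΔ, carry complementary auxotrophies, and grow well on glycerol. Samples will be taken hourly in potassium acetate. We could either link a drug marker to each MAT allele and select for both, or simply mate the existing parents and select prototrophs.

Review: Respiratory defects are the usual worry in sporulation, but growth on glycerol answers that.

Prototrophy certifies two genomes, whereas meiosis requires two mating types. If the second property can change while the first persists, nonparticipants accumulate unseen in a pooled measurement. Fission yeast diploids selected by ade6 complementation include cells that express one mating type or mate, probably through continued switching, and these distort DNA profiles. That system calls for nonswitching H1Δ17 parents with a different resistance marker at each mat1 allele.

Switching in budding yeast, however, requires the HO endonuclease, which both of your parents lack. Marking MAT would add work without benefit. Mate the existing strains, select prototrophs, purify single colonies, and run the hourly series as proposed.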